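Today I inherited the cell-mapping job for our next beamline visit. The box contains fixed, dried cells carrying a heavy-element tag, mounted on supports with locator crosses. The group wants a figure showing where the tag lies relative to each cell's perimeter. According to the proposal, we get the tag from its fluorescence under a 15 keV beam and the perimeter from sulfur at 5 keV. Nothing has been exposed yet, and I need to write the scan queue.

Most people would start with the perimeter and add the tag afterwards, and that was my instinct too. But it assumes that a dead, dry cell holds still, and at 5 keV it may shrink. I'd then be plotting a smaller cell's tag within a larger cell's border, and calling surface material internal. Could the crosses save me? No, they only tell me how far the support has drifted.

So my queue starts with photographs, continues through every 15 keV map with spectra saved, and ends with the 5 keV maps. I mustn't even focus on a good cell at low energy, so I'll use expendable neighbours to find the quickest usable dwell. If the first pass gives decent perimeters, I'll cancel the last block.

I can't assume our cells will shrink, since the observations are qualitative and other groups don't all agree. A closing set of photographs will let me check.

Once the spectra are fitted and the crosses matched, I'll hold sulfur up against first-pass zinc. If they're off by over a beam width or so, the figure gets its perimeter from zinc or the unexposed photograph.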